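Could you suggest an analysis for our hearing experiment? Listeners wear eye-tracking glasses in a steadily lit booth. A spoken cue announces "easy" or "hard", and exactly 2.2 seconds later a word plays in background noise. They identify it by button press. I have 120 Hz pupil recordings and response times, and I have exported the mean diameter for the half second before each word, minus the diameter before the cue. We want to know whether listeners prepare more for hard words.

Go back to the full traces and measure how fast the pupil is widening as the word arrives. Listeners who know the timing can prepare at the last moment. Because the pupil lags, your exported means may barely differ even when preparation does.

1. Clean out blinks and average easy and hard trials together. Locate the start of the final rise, probably about 700 ms before the word, and lock that time before separating conditions.
2. Close the window 300 ms after word onset. Cognitive pupil responses to the word need roughly 400 ms to appear.
3. For each listener's easy and hard averages, calculate slope = Σ(t − mean t)(p − mean p) / Σ(t − mean t)², where p is diameter and t is seconds.
4. Compare the paired slopes. A steeper rise on hard trials suggests extra preparation, especially if steeper rises accompany quicker answers within a difficulty level.

These boundaries rest on limited evidence, so check that the rise is roughly straight and that shifting them by 100 ms preserves the effect's direction. Report your exported means as a secondary outcome.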